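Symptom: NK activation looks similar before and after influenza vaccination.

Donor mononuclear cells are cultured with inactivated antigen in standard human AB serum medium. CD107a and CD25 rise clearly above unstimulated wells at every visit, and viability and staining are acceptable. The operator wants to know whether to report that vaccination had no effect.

Likely cause: Existing serum IgG supports both markers regardless of visit. CD25 additionally depends on type I interferon, but not detectably on IL-2.

Remedy: Switch the cellular readout to IFN-γ. Compare baseline with week two in intact and protein G-depleted fractions of one serum batch, separating cytomegalovirus-positive and negative donors. Depletion alone is not known to restore a CD107a or CD25 difference.

Test antibody effects through CD107a, adding autologous pre- or post-vaccination plasma to matching baseline cells. Evaluate each vaccine type separately.

Caution: Plasma can enhance CD107a after intramuscular vaccination, but outcomes differ between laboratories. Confirm the direction in your system.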